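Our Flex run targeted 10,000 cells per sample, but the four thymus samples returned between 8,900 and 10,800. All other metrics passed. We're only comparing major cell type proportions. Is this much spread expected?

Yes, that is normal. Your samples came in between 11% below and 8% above target, which is good agreement for Flex. The target is only an estimate, and small differences in counting, pipetting and capture easily produce that spread.

It won't compromise your comparison, because proportions are calculated against each sample's own total. Even with 8,900 cells, a population at 10% has a 95% sampling margin of about 0.6 percentage points, which is usually much smaller than the variation between animals or donors. There is no need to rerun or downsample.

Go ahead and annotate the four samples together with consistent QC criteria, bearing in mind that small double-positive thymocytes have little RNA and a high UMI cutoff can selectively remove them. Then plot the proportions for each sample, and treat the samples, rather than individual cells, as your replicates. If the four are split two per group, present the differences as descriptive, since that gives little power for formal testing.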